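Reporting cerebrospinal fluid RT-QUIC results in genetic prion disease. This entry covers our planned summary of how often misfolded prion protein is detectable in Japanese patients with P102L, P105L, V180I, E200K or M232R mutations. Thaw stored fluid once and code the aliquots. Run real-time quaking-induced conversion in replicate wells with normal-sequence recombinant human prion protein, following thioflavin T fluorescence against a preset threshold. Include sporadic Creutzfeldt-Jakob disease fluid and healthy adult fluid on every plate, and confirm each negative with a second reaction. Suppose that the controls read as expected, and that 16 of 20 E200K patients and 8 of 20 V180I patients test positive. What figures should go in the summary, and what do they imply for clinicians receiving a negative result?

Report RT-QUIC positivity as 80% for E200K (16 of 20; 95% confidence interval roughly 58 to 92%) and 40% for V180I (8 of 20; roughly 22 to 61%). Give the other three mutations their own counts when available. Tell clinicians that a negative result does not exclude genetic prion disease, particularly with V180I.

The assay missed one in five affected E200K patients and three in five affected V180I patients. The controls show that the plates worked, and the second reactions make sporadic technical failure an unlikely explanation. With only 20 patients per group, the size of the difference is approximate.

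Could the one-residue mismatch between V180I protein and the normal-sequence substrate understate that group's rate? It might contribute to weak seeding, as might low seed levels or a different conformation, and these data cannot separate those causes. However, the summary describes how often this assay detects disease, and diagnostic testing also uses normal-sequence substrate. Any patient missed because of the mismatch is a real miss of the kind clinicians need to know about. The 40% therefore stands as the observed sensitivity of this method, without implying that the remaining patients lack misfolded protein.

When clinical suspicion persists after a negative result, clinicians should proceed to PRNP sequencing with genetic counselling and review diffusion-weighted MRI. This applies even without a family history, which V180I patients usually lack.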